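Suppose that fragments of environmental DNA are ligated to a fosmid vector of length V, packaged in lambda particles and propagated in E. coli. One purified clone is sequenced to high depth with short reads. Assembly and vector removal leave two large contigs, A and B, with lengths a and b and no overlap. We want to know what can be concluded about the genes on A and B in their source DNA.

Read the intact circle with long reads that span each whole backbone and reach unique sequence on both sides. The need for this follows from how the clone was made.

Ligation can yield vector-A-B, of length about a + b + V, or vector-A-vector-B, of length a + b + 2V. Only the first implies linkage. Packaging selects totals of roughly 38 to 52 kb, so for V = 8 kb, both pass whenever a + b lies between 30 and 36 kb.

Reads shorter than V cannot distinguish identical backbones. After vector removal, the second circle therefore gives A and B, just as the first does when interrupted by a gap. Spanning reads restore the missing connections.

The same geometry predicts that n backbones give 2n vector junctions, a vector-to-insert median depth ratio near n, and n fragments from an enzyme cutting only once per backbone. The first two are untested screens, so confirm the long-read structure with the digest. How often double constructs occur is unknown. Until this clone is resolved, A and B cannot be assumed to share an organism.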